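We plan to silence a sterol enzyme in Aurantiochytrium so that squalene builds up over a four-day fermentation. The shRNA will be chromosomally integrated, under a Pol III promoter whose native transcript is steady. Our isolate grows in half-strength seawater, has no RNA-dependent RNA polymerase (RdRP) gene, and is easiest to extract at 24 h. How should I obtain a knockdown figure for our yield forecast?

People will ask about plasmid loss without selection, but your cassette is in the chromosome. I would look instead at the idea that one figure can describe an intervention lasting days. A response often dies down while whatever provokes it carries on. Mutant cells living with constant mild stress can have ordinary-looking stress markers, perhaps because they have adapted, although the mutation has never gone away.

Your cassette is similarly permanent, and that doesn't make the response to it permanent. If repression eases, the convenient 24 h sample will overstate late knockdown, and your forecast will probably overstate squalene.

There is a closer reason for suspicion. In the related Schizochytrium, integrated shRNAs silence less at 60 and 96 h than at 24 h, even when the promoter's native transcript is flat. Its lack of RdRP, which amplifies silencing, may be responsible. Adding one recovers about 20% at 96 h, and that is the provisional discount for early measurements in that organism. Your isolate shares the deficiency, but neither the decline nor its size can be assumed.

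So measure a curve. Sample three independent transformants and the parent at 24, 60 and 96 h, and calculate knockdown as one minus the ratio of their normalised target transcripts at each age. If it holds level, use one figure. If it falls, let enzyme capacity rise in the forecast, and test the same construct with an added RdRP over the whole run.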